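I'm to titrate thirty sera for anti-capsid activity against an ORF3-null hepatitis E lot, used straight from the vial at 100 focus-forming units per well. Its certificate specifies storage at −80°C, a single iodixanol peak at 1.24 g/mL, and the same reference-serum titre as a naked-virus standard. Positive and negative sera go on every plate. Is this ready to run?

Antibodies have to reach their target, and an agent held up on the way looks powerless. A fatty acid fed to worms can fail where its ester works, possibly through poorer passage across membranes. My equivalent would be an envelope: PLC/PRF/5 cells release even ORF3-null virus wrapped, so positive sera look negative unless it gets 1% deoxycholate for 2 hours at 37°C and ultrafiltration.

The genotype therefore wouldn't reassure me, but the certificate does. This lot is already as dense as stripped virus and is neutralized as readily as naked virus. Together, those are the conditions for omitting detergent. I'll thaw it, dilute it and run the plates as written.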